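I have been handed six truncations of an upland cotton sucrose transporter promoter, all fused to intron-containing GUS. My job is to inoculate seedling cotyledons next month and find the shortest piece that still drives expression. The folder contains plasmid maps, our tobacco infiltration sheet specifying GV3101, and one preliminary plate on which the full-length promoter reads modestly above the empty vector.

What catches my eye is GV3101 paired with an already faint promoter. Shorter pieces could look dead simply through poor delivery. I will move everything, including the promoterless control, into LBA4404, expecting around tenfold more activity than GV3101 and fourfold more than EHA105. Those estimates have little replication behind them, so I will check with my full-length construct first. Both LBA4404 and Silwet L-77 stimulate wound-responsive genes. If a decisive truncation removes defense motifs, I will retest that pair in EHA105 with 0.01% Tween 20, accepting less signal for less stress.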